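Mutant mice that drop early from an accelerating rod are easily written off as clumsy. Yet time to fall includes both walking and passive clinging, and the mutants may walk just as long as controls but let go sooner. A difference in a composite measure need not come from the component that interests us.

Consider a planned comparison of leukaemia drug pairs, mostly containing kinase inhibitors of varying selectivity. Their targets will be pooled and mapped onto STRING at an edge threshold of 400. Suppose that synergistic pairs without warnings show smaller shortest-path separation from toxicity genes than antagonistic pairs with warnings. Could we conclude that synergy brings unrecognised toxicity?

Like time on the rod, network closeness can be earned in more than one way. A specific connection to toxicity corresponds to walking, while abundant or central targets may correspond to clinging. Although that explanation remains untested, the supposed result is the usual one in solid tumours, where such pairs tend to lie closer to disease genes as well. The conclusion would cast unsupported suspicion on useful combinations.

Smaller separation is thus not evidence of greater risk. Repeat the calculation with leukaemia genes, unrelated sets, and random targets matched for number and degree, without assuming that correction will flip the order. Then propagate from the targets by a random walk with restart probability 0.5, and test enrichment among non-seed genes above the elbow. Synergistic pairs should favour disease sets, and flagged pairs general toxicity and liver injury. If cardiotoxicity or neurotoxicity stays reversed, examine its overlap with the disease genes.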